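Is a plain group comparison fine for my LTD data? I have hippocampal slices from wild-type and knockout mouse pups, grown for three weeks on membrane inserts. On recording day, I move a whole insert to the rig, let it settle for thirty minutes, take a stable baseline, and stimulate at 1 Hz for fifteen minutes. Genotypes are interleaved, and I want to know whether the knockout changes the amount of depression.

Go ahead and compare genotypes on 100 × (1 − slope at 30–40 minutes / baseline slope), with cultures nested within pups. Elapsed time becomes a trap in freshly cut slices, where LTD takes hours to emerge and aged tissue lags behind. Those experiments call for induction around 5–7 hours after dissection and a check that both groups have plateaued. Your tissue was cut three weeks ago and reaches the rig without further cutting, so that recovery period is long over. Your usual settling time and stable baseline are sufficient.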